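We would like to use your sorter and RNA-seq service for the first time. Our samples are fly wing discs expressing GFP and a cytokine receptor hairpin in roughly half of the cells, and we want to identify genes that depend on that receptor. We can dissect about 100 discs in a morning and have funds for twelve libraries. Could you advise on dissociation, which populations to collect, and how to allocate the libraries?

I'd sort GFP-positive and GFP-negative cells from both knockdown and control-hairpin discs, with three independent collections, making twelve libraries. Your main comparison is between the two GFP-positive populations, because positive versus negative within a disc also picks up regional differences. The negative cells reveal background and non-autonomous effects. If your receptor is Domeless, knockdown can raise its ligand Upd and push signalling above normal in those cells, so compare them with the control negatives rather than using them as a baseline. If you have a second hairpin and only want autonomous targets, use GFP-positive cells from both hairpins and the control, with four replicates each.

Dissect about 50 stage-matched discs per genotype each morning into cold Schneider's medium. Rinse in PBS, then digest in 10x TrypLE for about 15 to 30 minutes at room temperature, pipetting gently every five minutes. Stop with medium containing serum, spin at 300 g for five minutes, resuspend in about 300 µl and filter through 40 µm mesh. Keep the cells on ice and add DAPI to exclude dead ones.

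We'd use a 100 µm nozzle and aim for 30,000 to 50,000 live single cells per population, sorted straight into lysis buffer. Extract all samples together for low-input poly(A) libraries, with 20 to 30 million reads each.

Please book a pilot first, bringing GFP-free discs to set the gates. That lets us check yield and RNA quality, and you can confirm by qPCR that the receptor and a known target are reduced relative to GFP-positive control cells before paying for libraries.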